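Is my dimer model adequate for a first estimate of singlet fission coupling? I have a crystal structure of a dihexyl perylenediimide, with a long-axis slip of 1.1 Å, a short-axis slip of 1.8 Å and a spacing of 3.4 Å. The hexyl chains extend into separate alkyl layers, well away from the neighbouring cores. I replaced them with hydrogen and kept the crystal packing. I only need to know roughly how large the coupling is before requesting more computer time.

A rushed calculation would come out about ten times too small if it omitted charge transfer, but your hydrogen caps are fine.

Trimming causes trouble when side-chain atoms sit over the partner's π core, typically with a long-axis slip near 3 Å and very little short-axis slip. Deleting them can then change the coupling up to about twofold, and you would keep at least ethyl. Your chains lie in their own layers, so there is no such contact to lose. Expect trimming to matter by less than about 10 meV in most cases like this.

Go ahead with your model. Compute the ground, excited singlet, triplet, cation and anion monomer states, for example with CASSCF(8,8). Mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair. From the Hamiltonian elements H and overlap S of those initial and final states, calculate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). Do this for the bright and dark excitons, and report the values as approximate.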